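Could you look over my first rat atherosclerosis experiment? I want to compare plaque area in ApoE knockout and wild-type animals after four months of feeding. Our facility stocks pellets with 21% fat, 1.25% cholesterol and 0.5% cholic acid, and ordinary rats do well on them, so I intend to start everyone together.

Months of tolerance in ordinary rats cannot establish safety in knockouts, which clear lipoproteins poorly. On this Paigen formula, you could abruptly lose them all inside a fortnight, probably to fluid in the lungs. Feed chow, which already raises their cholesterol and produces mild root lesions. Should you need more disease, first give a few knockouts a milder diet for four weeks or longer, with twice-daily checks and euthanasia for labored breathing. The danger may not hold in every laboratory, so let survival in your own pilot guide the choice.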